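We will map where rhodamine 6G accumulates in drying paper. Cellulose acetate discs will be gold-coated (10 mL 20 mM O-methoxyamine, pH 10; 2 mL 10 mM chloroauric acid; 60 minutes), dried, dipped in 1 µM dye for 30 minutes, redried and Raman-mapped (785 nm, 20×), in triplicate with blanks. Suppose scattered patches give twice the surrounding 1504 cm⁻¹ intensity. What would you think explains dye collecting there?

Consider what a dye molecule experiences. During the 30-minute dip, the cationic rhodamine diffuses into the pores and adsorbs on gold and polymer. As the disc dries, any still dissolved can travel with the retreating water, while adsorbed molecules largely stay put. Drying could therefore concentrate some dye, particularly at edges.

Under the laser, however, those molecules are far from equally visible. At 785 nm rhodamine is off resonance, so at this loading nearly all the signal comes from the few sitting in narrow gaps between gold particles. Enhancement scales roughly with the fourth power of the local field, so a field only about 20% stronger doubles the intensity. Gold grown on a porous membrane can easily vary that much in its effect, even averaged over a 20× spot. Blanks have no dye to reveal this, and triplicates would simply reproduce the patchiness.

I wouldn't conclude that dye has collected there. The patches most likely mark better-enhancing gold, which could give twice the signal with uniform dye coverage. To check, compare them with electron micrographs and ratio the dye band to a uniformly bound internal standard. To follow drying itself, map fluorescence on uncoated discs, since gold quenches it, bearing in mind that the coating may alter transport.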